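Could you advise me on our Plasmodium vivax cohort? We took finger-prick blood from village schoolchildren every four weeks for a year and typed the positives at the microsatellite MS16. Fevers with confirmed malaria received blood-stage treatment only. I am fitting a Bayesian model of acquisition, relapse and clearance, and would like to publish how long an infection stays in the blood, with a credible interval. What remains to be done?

Plan to report a probable lower bound, because the true mean may be much longer. At one locus, a persistent infection resembles several brief ones joined by relapses, and the model tends to favor that split. Both duration and time to relapse then come out too short, however narrow the interval.

Simulate your monthly visits with true durations up to several times your estimate, then refit with unchanged priors. Every duration that produces an estimate like yours remains plausible. Unless long durations are recovered, tell readers that the mean may exceed your upper credible limit.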